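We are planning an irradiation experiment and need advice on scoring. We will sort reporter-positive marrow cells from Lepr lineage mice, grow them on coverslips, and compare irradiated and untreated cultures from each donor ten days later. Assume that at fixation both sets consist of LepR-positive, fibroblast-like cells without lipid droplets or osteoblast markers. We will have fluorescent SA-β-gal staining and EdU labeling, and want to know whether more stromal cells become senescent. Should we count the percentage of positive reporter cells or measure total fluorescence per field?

Count the percentage of positive cells, pooling all the reporter cells in each culture.

Such pooling can mislead when the label is shared by several cell types. In mouse marrow made fatty by repeated mechanical injury, adipocytes retain the Lepr reporter and can account for most of the SA-β-gal signal, which then gets credited to stroma. Osteoblasts inherit the label as well. Your coverslips hold LepR-positive stromal cells with neither of those descendants, so there is nothing to separate, and the pooled count is a stromal count.

Total fluorescence is the poorer option because it depends on cell number and size. Untreated cells will keep dividing, while irradiated cells often enlarge, so field brightness would not tell you what proportion is positive.

1. Seed the cultures so that both groups are still below confluence on the final day. Crowding can raise SA-β-gal staining and suppress division by itself.
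2. Give both groups the same EdU pulse, then fix and stain them together. Use sister coverslips for the two assays if the channels or protocols conflict.
3. Include a nuclear stain, and photograph fields at preset positions with constant exposure settings.
4. Set one positivity threshold before revealing the groups. Check unstained cells from each condition, since autofluorescence may differ.
5. Divide the number of SA-β-gal-positive reporter cells by the number of all reporter cells. Calculate the EdU-positive fraction in the same way.
6. Combine the fields into one value per donor and condition, and make a paired comparison across donors. Fields from the same culture are not independent replicates.

Use the pooled percentage as your main endpoint. If it rises after irradiation and EdU incorporation falls, report that the marker and arrest measurements together support increased senescence in the cultured stroma.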